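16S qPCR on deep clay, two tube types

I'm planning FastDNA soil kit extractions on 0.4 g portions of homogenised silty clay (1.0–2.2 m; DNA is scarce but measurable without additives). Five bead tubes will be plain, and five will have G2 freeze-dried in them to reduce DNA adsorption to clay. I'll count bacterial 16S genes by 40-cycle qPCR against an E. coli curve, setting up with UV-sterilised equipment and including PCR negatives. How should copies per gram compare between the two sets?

The qPCR signal depends on templates carrying bacterial 16S primer sites, so carried-over blocking DNA without those sites will not count. If G2 did nothing for recovery, both sets should give similar numbers unless the additive brought bacterial DNA with it.

That is possible, and PCR negatives would miss it because they bypass extraction. Kit contamination, however, is shared by both sets and would tend to shrink their ratio. Contamination from G2 or freeze-drying would have to rival the soil's own contribution to mimic a real gain. As a rough estimate, one nanogram of bacterial DNA contains several hundred thousand 16S copies, whereas reagent backgrounds are commonly hundreds to thousands per extraction. Since this clay already yields measurable DNA, background is unlikely to matter, and a soil-free extraction in each tube type would confirm that.

The G2 tubes should therefore give more copies per gram, plausibly severalfold, although the size depends on the clay. The additive occupies mineral sites that would otherwise capture DNA released during lysis, so the increase reflects better recovery from the same population. Any bias from the E. coli curve largely cancels in the ratio.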